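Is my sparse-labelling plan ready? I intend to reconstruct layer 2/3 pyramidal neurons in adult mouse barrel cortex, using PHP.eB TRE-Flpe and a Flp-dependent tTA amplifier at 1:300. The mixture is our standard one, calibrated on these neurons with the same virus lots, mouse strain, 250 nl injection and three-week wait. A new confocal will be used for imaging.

Best answer: An inherited ratio does make me pause. Any fixed input can fall below what a new target needs, leaving capable cells looking unresponsive. In this system, a hippocampal mixture gives Purkinje cells 30–300 times too little driver. They need about 1:30, probably because their feedback loop is harder to start. Diluting the whole mixture can also lose labelling, since activation depends nonlinearly on genomes per cell.

For either problem to arise, though, the responding cells or the delivered dose must differ from those used in calibration. Yours do not, and a new microscope cannot affect which cells switch on.

You already have the region-specific ratio that a titration would supply, so go ahead. Make up 1:300 with the amplifier at its usual concentration, inject 250 nl, and image at three weeks.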